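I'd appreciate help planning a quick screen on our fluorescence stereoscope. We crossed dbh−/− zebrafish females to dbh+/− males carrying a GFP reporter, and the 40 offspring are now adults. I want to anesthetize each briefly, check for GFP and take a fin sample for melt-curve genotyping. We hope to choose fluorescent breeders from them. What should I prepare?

Adult dbh−/− fish often die after standard tricaine at 0.16 mg/ml, yet survive 0.08 mg/ml. Your cross makes about half the tank vulnerable, so even a trial at normal strength is risky.

Prepare 0.08 mg/ml for the whole screen by bringing 20 ml of buffered 4 mg/ml stock to one liter with system water. Anesthetize individually, accept slower induction, sample only once unresponsive, and return each promptly to fresh water. Record recovery by genotype, since this dose comes from a single laboratory.

Favor heterozygous breeders, because homozygotes are sometimes lost during or just after mating.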